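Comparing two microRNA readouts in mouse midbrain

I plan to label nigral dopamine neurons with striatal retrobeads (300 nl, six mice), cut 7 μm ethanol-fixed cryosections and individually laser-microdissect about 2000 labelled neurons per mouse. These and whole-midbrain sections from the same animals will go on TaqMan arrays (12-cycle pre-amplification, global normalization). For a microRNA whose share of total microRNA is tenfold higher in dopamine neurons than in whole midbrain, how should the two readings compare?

The comparison depends on how much of the captured RNA really comes from dopamine neurons. Neighbouring astrocytes and GABAergic neurons could dilute the signal, but they would have to supply much of the RNA to make the sample resemble whole midbrain. A nigral dopamine cell body is roughly 15–25 μm across, so it fills most or all of the depth of a 7 μm section. Cutting labelled cells individually collects mainly their RNA-rich cytoplasm, with a thin rim of surrounding tissue.

Even if a generous 10–20% of the microRNA came from material resembling average midbrain, tenfold enrichment would only fall to about eight- or ninefold, a change of a third of a cycle or less. Pooling 2000 neurons averages out imperfect cuts. Assay-specific pre-amplification bias largely cancels between the paired samples, and global normalization over commonly detected microRNAs adjusts for the different inputs.

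The microdissected neurons should therefore read close to tenfold higher than whole midbrain, corresponding to a normalized Ct roughly 3.3 cycles lower.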